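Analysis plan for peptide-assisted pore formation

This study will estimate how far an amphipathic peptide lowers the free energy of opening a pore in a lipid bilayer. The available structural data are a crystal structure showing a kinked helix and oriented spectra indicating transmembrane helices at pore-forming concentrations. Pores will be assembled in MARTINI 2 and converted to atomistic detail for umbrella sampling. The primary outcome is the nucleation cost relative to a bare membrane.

The primary preparation will treat all residues as helical, following the evidence for the pore-bound state. We will not import the crystallographic turn, because even one flexible residue can let a peptide double back inside the pore. Such U shapes relax far more slowly than our atomistic windows run and can bias the cost upward by tens of kJ/mol.

Peptides will have 5 µs to populate a restrained defect before stepwise widening. Each window will receive 500 ns of coarse-grained equilibration and about 50 ns of atomistic sampling without helical restraints. Weighted histogram analysis will exclude the first 10 ns. We will prepare three independent replicas and a bare control.

An unchanging profile will not count as proof of equilibrium. We will also report tilt angles and the numbers of spanning and U-shaped peptides at both resolutions.

Because findings differ between groups and these free energies lack experimental validation, we will check the assignment's influence with a separately reported hinged preparation. Evidence of sharp bending within pores would make that preparation primary.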